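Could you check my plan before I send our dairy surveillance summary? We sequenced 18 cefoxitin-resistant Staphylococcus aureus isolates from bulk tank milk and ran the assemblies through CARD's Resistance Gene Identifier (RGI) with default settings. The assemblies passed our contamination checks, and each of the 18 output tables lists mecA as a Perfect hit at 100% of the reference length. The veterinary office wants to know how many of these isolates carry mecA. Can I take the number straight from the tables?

Report all 18 as carrying mecA, using the output you already have. A Perfect hit means that the predicted protein matches the curated reference along its whole length.

Default RGI tables can undercount carriers because they show only Perfect and Strict hits. Some genes have such a tight bitscore cutoff that an intact variant with a few substitutions is classed as Loose and left out. Had any of your isolates lacked a mecA row, I would have asked you to rerun with `--include_loose`, judge the hits by identity and coverage, and cross-check with ResFinder before calling that isolate negative.

Every one of your isolates already has a full-length match, however, so there is no negative call to question. Showing weaker hits could not change the count.

Make a table with one row per isolate, giving the hit category, identity, percentage of reference length and cefoxitin result. Add the RGI and CARD versions. State that the isolates were chosen for cefoxitin resistance, so that nobody reads the figure as prevalence across herds, and send the summary.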